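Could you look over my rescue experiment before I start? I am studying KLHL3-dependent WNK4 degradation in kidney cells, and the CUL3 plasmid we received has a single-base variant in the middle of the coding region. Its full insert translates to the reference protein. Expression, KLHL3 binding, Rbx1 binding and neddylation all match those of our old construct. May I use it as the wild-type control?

Yes, you may. Normal assembly can mislead when a cullin carries an amino acid substitution, because even a mild one may weaken the adaptor's hold on its substrate. That would call for measuring adaptor–substrate binding and the response of carrier cells to ligase depletion. Your insert, however, encodes the reference protein, so there is no altered scaffold to affect WNK4 capture. A synonymous change could affect expression, which you have already checked. Record the base change and run the rescue as planned, with your usual empty-vector and loading controls.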